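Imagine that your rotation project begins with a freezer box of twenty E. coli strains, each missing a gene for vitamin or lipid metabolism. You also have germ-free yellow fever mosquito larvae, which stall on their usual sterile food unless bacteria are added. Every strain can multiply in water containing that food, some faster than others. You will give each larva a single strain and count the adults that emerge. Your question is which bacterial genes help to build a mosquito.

The decision that matters most is how many cells you add. You will be tempted to use 10⁸ CFU/mL so that no strain falls behind. But larvae digest bacteria, and those cells arrive stocked from rich broth. That is probably why a mutant that loses a third to a half of its larvae from a small inoculum can look perfectly normal from a large one. So start low, and make the bacteria grow on the larval diet.

First, pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic controls and a known defective mutant if you have one. Take the lowest dose that gives reliable development, with 10³ as your default. You need this pilot because the evidence is narrow, and neither the best dose nor the mechanism is settled.

Second, wash overnight cultures and dilute them serially in sterile water. The volume to add is target density times final volume divided by stock density. For 20 mL, dilute a 10⁹ CFU/mL suspension 10,000-fold and include 200 µL. Plate it to check what you delivered.

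Third, test all twenty strains at that dose on identical rations. Run 10⁸ alongside, or later on the hits, to look for rescue. If you screened high first, the masked mutants would never reach your retest.

Fourth, count CFU in the water over time and in washed larvae, including fourth instars. This is how you handle slow growers.

Fifth, record adults, stalled larvae, pupal deaths and development time. Fit a binomial mixed model to adulthood, with random effects for experiment and any shared flask.

Poor development with normal counts suggests a metabolic contribution, which you confirm by complementation. Poor development with low counts is ambiguous, so try intermediate doses. And a normal result at the high dose alone never shows that a gene is dispensable.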